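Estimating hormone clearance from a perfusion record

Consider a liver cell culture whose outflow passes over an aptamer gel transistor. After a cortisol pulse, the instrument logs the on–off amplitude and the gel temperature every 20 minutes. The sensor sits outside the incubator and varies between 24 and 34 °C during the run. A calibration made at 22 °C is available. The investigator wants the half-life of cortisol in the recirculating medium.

Such a record arises when cortisol refolds the aptamer, evidently changing the gel's capacitance even though the hormone is neutral and the medium salty. Temperature seems to alter this refolding, so the response can fade or change sign with cortisol still bound. Applying the 22 °C curve could turn warming into apparent clearance, and baseline correction alone would not repair it.

First calibrate three gels and nonspecific DNA controls in medium at controlled temperatures T spanning the run, such as 24, 27, 30 and 34 °C. Stabilize each blank ΔV₀(T), add ascending standards for 15 minutes apiece, and fit the signed response R = ΔV − ΔV₀(T) to R = Rmax·c/(KD + c). Add temperatures near any null. Reversal is known from very few aptamers and must be checked locally.

Next, convert each reading using its own temperature's parameters: c = KD·R/(Rmax − R). Exclude readings near a null or saturation. For first-order loss, fit ln c against time, giving slope −k and half-life ln 2/k. If too few readings survive, repeat with the sensor thermostatted where it responds strongly.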